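An undimmed reporter might persuade you that a defective viral genome's inhibition doesn't carry over into cells receiving virus-like particles. Yet giving those cells extra replication proteins can conceal real inhibition. The surplus probably relieves competition, or possibly amplifies unequal deliveries to one plateau.

Similarly, a nicotinic receptor blocker injected into a mouse's abdomen can spare dopamine release driven by artificial stimulation of nerve terminals, although infusing it at the site reduces that release. Strong drive possibly overcomes a partial block. The mechanisms may differ, but both assays can miss a partial loss, perhaps because they are pushed so hard.

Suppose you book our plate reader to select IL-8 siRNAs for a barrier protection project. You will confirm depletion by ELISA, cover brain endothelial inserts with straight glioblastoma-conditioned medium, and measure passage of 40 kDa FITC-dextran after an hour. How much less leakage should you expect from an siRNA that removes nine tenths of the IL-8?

Straight medium corresponds to the generous helper proteins or the intense stimulation, and silencing to the incomplete block. The last tenth of the IL-8, along with other secreted factors, can probably saturate the response. You may therefore see little protection or none, and discard a good siRNA.

Weaker stimulation isn't known to help in the mouse, but dilution does expose IL-8's contribution here. We advise testing control medium from neat to 1:100, or beyond, on your inserts. Pick a dilution where leakage is just off its maximum and well above baseline, trying 1:20 first. Dilute every medium identically in serum-free medium before judging the siRNAs.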